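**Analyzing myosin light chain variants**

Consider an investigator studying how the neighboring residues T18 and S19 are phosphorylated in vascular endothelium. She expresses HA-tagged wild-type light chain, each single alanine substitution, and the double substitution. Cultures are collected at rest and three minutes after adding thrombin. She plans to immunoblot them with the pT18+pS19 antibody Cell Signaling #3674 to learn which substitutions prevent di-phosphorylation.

The S19A construct still has a threonine at position 18, and phosphate there is enough for #3674 to detect this mutant on a blot. Although every substitution in the panel prevents di-phosphorylation at these sites, only T18A and the double mutant should lose the signal. Wild type and S19A should both retain it.

To assign the bands, separate the lysates on 10% gels supplemented with 30 μM Phos-tag and 60 μM MnCl2, including a vector control to locate endogenous protein. Bathe the gels for 30 minutes in transfer buffer plus 2 mM EDTA, followed by 15 minutes in buffer alone. Develop parallel blots with total light chain, pS19 and #3674 antibodies. Each phosphate slows migration, so phosphorylated S19A should match the second of the three HA-tagged wild-type bands.

Specificity must be demonstrated anew for each variant and technique. This same reagent sees only di-phosphorylated protein in native lysates and scarcely stains S19A cells. Its behavior was characterized in porcine aortic endothelial cells, and other antibodies or agonists require retesting with the full panel.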